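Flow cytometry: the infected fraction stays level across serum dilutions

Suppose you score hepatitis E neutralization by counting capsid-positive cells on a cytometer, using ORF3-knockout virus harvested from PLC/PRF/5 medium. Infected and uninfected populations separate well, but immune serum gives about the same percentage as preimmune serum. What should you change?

Most people would first add more serum, but that leaves the capsid just as hidden. These cells release quasi-enveloped virus even without ORF3, and the membrane blocks anti-capsid antibodies before any instrument reads the result. Strong sera consequently look negative. Strip the stock as you would wild type by incubating clarified medium in 1% sodium deoxycholate at 37°C for 2 hours, then ultrafiltering with a 50,000 molecular weight cutoff. The exposed capsids remain infectious. Keep your gates and repeat the serum series with a fixed infectious dose of this preparation.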